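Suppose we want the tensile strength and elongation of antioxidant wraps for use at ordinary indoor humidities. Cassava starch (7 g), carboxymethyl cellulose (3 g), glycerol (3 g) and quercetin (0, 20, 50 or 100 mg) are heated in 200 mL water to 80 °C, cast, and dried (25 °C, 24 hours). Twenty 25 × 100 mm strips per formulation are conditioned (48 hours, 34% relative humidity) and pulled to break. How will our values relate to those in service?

Starch and carboxymethyl cellulose films get their strength from hydrogen bonding between polymer chains. Glycerol loosens that network, making the film weaker and more flexible. Water does the same very effectively, and because all three ingredients are hygroscopic, the surrounding air sets how much of this second plasticiser the film contains. A thin film adjusts within hours to a day or two, so conditioning gives a reproducible state that lasts only while the humidity stays the same.

Is the difference between 34% and ordinary indoor air large enough to matter? Rooms commonly span about 30 to 60% relative humidity, which puts our test near the dry end. Glycerol makes up 3 g of the 13 g of solids, or 23%, and as a rough estimate such a film might go from around 10% water at 34% humidity to 15 to 20% at 60%. That is a large addition of plasticiser to an already plasticised material.

Our values will therefore describe the wraps in a dry room, but will overstate their strength in more humid ones. Towards 60%, strength could plausibly fall by a third to a half or more, although the size needs measuring. Elongation will probably rise, but may level off or fall once the film becomes very soft. Twenty strips improve the precision at 34% without revealing any of this.

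Comparing formulations at 34% is still fair, because they share the same conditioning. However, quercetin is at most 1% of the polymer mass, and humidity could shift the properties as much as it does, or more. The differences between formulations need not stay the same size in wetter films.

To obtain service values, condition additional strips at about 50% and 60 to 65%, test them at that humidity or immediately on removal, and report strength and elongation for each humidity.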